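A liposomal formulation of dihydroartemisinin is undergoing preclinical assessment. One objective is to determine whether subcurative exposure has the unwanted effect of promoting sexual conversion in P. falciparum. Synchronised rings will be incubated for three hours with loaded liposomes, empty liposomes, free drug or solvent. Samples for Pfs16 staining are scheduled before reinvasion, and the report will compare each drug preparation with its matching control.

Staining falls in the very cycle in which the rings are dosed. In that window, dihydroartemisinin can enlarge the Pfs16-positive fraction without detectably adding gametocytes. Support for this is limited, and liposomal drug may behave differently, so both preparations will be checked against morphology.

Doses must spare most parasites in unblocked companion cultures. After day-0 washout, N-acetylglucosamine will stop asexual expansion. Each arm will supply a day-1 parasitaemia, taken before rupture, and a day-4 Giemsa gametocytaemia restricted to plainly elongated or D-shaped cells. Conversion will be the second value divided by the first, multiplied by 100. Both values will be reported, since parasite loss can inflate the quotient. Later smears will look for delayed gametocytes, although killed ones will remain uncounted.

Pfs16 will be scored at about 48 hours in ML10-held aliquots of the same cultures, and fold changes over control will be compared between readouts. A preparation will be said to promote conversion only when morphology or an independent reporter shows it. An antibody-only increase will be listed as unconfirmed.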